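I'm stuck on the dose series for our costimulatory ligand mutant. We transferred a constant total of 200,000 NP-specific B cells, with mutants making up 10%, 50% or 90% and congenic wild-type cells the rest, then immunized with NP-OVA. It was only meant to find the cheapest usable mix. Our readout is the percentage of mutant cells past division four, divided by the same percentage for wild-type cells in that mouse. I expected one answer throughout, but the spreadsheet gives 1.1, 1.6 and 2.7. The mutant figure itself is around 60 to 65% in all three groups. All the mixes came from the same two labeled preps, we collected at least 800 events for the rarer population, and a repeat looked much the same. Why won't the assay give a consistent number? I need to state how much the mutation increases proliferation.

The ratio changes because your wild-type cells divide less as mutants become more common. With mutants steady at about 62%, your ratios imply that roughly 57%, 39% and 23% of wild-type cells pass division four. That looks like real competition, most plausibly for T cell help, although active suppression could also produce it.

So there is no single fold increase to state, and you can't yet say that the mutation increases proliferation. Report both percentages at each mix, and describe a relative advantage rising from 1.1 to 2.7 as wild-type division falls. Next time, I'd do the following:

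- Run parallel mixes with wild-type littermate cells replacing the mutants, matching the congenic prep, ratios and group sizes. Mutant minus littermate gives the mutant's own change under competition, while comparing their congenic partners gives the neighbors' loss. Report both with confidence intervals. Include 90:10 to exclude an allotype or minority effect.
- Transfer 200,000 cells of each genotype alone, with four or five mice per group. This measures the effect without the other genotype present. If wild-type cells also reach about 60%, the mutation mainly disadvantages neighbors on this readout.
- Repeat the 90% mix with extra help, from OVA priming or about 100,000 OT-II cells. Wild-type rescue would support competition for help, while no rescue would suggest suppression or another limiting resource.

Check mean division number in your existing files too, since a threshold can hide extra divisions. For routine work, use 50:50 with its matching control mix, because the cheap 10% mix nearly conceals the phenotype.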